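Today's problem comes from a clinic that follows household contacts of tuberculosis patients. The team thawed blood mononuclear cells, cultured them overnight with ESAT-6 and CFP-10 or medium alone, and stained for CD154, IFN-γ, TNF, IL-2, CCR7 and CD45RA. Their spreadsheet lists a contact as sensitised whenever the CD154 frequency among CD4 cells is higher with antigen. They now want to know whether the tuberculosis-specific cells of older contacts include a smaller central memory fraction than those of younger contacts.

Notice that entry into this comparison depends on CD154 alone. After overnight culture, that marker can have a high background. Subtraction leaves the counting noise behind, together with any non-specific activation caused by stimulation. Half or more of people negative by interferon-gamma release assay, or IGRA, may then look sensitised, and the signal may barely move when they convert. IFN-γ, TNF and IL-2 follow conversion much more clearly.

Why does that matter for memory? A memory fraction is never corrected for background. Include a non-responder, and you are mostly describing background cells, which could create an age difference or hide one.

So we rebuild the list. First, inspect each marker's raw frequency in the medium wells. Second, and this matters most, gate CD4 cells making any of the three cytokines. CD154 is informative alongside a cytokine, but cells expressing it alone go in a separate table.

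Third, compare each contact's two wells using positive and total CD4 counts. Use the Bayesian mixture model MIMOSA or, failing that, one-sided Fisher's exact tests with Benjamini–Hochberg correction. Fourth, require both a false discovery rate of at most 0.01 and a stimulated frequency at least three times background.

Only now do you calculate the CCR7-positive, CD45RA-negative fraction of the cytokine-positive cells, in responders alone, and compare ages. State how many people each group lost, because this rule misses weak responses, including perhaps a third of recent converters.

The evidence against CD154 is thin, and laboratories disagree, so test it yourselves. Put local IGRA-negative and IGRA-positive donors through the identical protocol, ideally with samples spanning conversion, and see which readout separates them. Medium wells cannot do that job, nor can mycobacterial lysate, which cross-reacts with BCG and environmental mycobacteria. Finally, call the CD154-only signal unresolved, since heavily exposed contacts may have real responses without IFN-γ.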